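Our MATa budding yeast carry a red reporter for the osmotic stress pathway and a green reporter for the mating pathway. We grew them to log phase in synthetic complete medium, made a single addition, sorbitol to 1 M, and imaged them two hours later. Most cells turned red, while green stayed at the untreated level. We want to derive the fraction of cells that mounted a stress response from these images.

These cells received sorbitol without any alpha factor. The red fraction is the sum of living responders and any dead cells that glow red. That second term matters when 1 M sorbitol accompanies high-dose pheromone, which can kill about a third of cells and makes KCl the better choice. Sorbitol alone is well tolerated, so the term should be negligible here, and dark green is expected. Keep the sorbitol, set a red threshold from untreated cells, and calculate the responding fraction as cells above that threshold divided by all cells measured.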